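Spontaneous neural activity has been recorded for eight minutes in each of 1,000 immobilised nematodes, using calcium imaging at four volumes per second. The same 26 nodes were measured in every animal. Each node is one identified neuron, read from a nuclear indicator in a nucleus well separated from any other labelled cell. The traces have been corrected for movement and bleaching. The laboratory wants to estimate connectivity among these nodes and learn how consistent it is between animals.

The usual analysis assigns one trace to each node and computes partial correlations, which can mislead when a node contains several differently timed sources. To see why, write the trace of node i in individual s as

x_is(t) = Σ_k w_iks a_iks(t) + e_is(t),

where a denotes the sources, w their weights and e the noise. The covariance of two nodes is then a weighted sum over all their source pairs. If the weights vary between individuals, edges can vary even when the underlying coupling is identical.

This is the likely trouble with about 25 broad modes in large human fMRI cohorts. There, stochastic PROFUMO with 100–150 surviving modes adds the subcomponents and gives sparser, more consistent connectivity.

In these worms, however, each trace comes from one isolated nucleus. The sum reduces to x_is(t) = w_is a_is(t) + e_is(t), and the remaining weight is a brightness factor that standardisation removes, apart from its effect on relative noise. There are no merged sources to separate, so the ordinary analysis of 26 nodes is appropriate.

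1. Standardise each trace to zero mean and unit variance, and arrange each worm's T time points in a 26 × T matrix X.

2. Form the correlation matrix C = XXᵀ/(T − 1).

3. Compute the regularised precision matrix P = (C + λI)⁻¹, starting with λ = 0.01 to stabilise the inverse.

4. Obtain r_ij = −P_ij/√(P_ii P_jj), the association between two neurons after accounting linearly for the other 24.

5. Apply z = atanh(r) to the upper triangle, giving 26 × 25/2 = 325 edges per worm.

6. Average these vectors for the group estimate. Correlate them between all pairs of worms and take the mean for consistency, resampling whole animals to obtain an interval.

Report the edges as statistical associations among the recorded neurons, since they do not by themselves demonstrate synapses.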